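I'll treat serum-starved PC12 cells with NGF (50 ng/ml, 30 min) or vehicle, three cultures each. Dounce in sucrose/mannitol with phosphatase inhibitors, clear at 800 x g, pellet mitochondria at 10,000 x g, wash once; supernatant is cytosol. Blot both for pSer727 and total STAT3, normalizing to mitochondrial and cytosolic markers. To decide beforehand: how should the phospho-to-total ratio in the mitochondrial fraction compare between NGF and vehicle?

Let's follow the phosphate. Starvation lowers background signalling, then NGF activates TrkA and ERK, which promotes STAT3 Ser727 phosphorylation well within 30 minutes. Mitochondria-associated STAT3 could be phosphorylated in place or arrive already modified. Either route raises our ratio.

During homogenisation, phosphatases could remove the mark, but inhibitors and cold, quick handling should preserve it. The 800 × g spin discards nuclei, unbroken cells and some mitochondria. That costs yield, but shouldn't much alter the phosphorylated fraction of what remains.

At 10,000 × g we collect mitochondria, some other membranes and trapped cytosol. Since most STAT3 is cytosolic, could carryover explain our signal? Roughly, 10 µl trapped from 1 ml is 1%, and a 1 ml wash reduces that towards 0.01%. Even ten times that residue is small beside a mitochondrial pool of perhaps a few percent of cellular STAT3. We can check by probing the pellet for the cytosolic marker: carryover matters if its fractional recovery approaches that of phospho-STAT3. Other membranes won't wash away so readily, so our claim applies to the crude mitochondrial fraction, without establishing import.

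On the blot, we divide phospho-STAT3 by total STAT3 from the same sample, so loading and marker normalisation cancel.

We should expect a higher pSer727-to-total STAT3 ratio in the mitochondrial fraction with NGF than with vehicle, probably with little change in total STAT3. The cytosolic ratio should rise too, and that parallel rise would not itself indicate contamination.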